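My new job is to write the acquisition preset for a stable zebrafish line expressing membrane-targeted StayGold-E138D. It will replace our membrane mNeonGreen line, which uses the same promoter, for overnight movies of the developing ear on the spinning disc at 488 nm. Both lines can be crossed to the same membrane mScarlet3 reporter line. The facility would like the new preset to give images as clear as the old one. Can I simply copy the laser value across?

Copying it assumes equal brightness, and I have a reason to test that. From injected mRNA in day-old embryos, membrane E138D gives about half the mNeonGreen signal, whereas mStayGold roughly matches it. Doubling confocal power works for E138D there. A stable line has its own expression level, though, so I cannot simply borrow the factor of two.

I will cross both lines to the red reporter and image embryos at the stage we film, with identical settings. For each channel I will remove the laser-off background, then divide mean green by mean red and average within each embryo. There is no injection volume to correct here, and red will not reveal how much green protein each line makes, but I only need the signal each delivers.

If E138D is lower, I will try the old power divided by its relative brightness. Then I will confirm the signal, compare overnight fading from matched starting intensities, and check development, as extra light may do harm.

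I will copy the old value only if the ratios agree. Otherwise I will save the raised power if it passes, or request an mStayGold line.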